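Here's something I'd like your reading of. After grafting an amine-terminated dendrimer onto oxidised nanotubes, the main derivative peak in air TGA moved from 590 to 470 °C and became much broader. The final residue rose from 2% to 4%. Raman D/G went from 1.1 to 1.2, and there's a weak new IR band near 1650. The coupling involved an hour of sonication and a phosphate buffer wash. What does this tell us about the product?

The product probably carries some dendrimer, but these results don't establish how much or whether it is covalently attached. The 120 °C shift mainly tells you that the sample burns more easily. I'd consider three causes, in this order:

1. Sodium or potassium left by the buffer catalyses carbon oxidation, which fits the higher residue. These ions bind to carboxylates, so wash a portion with 0.01 M HCl, then water, and see whether the peak moves back.
2. Dendrimer decomposition overlaps with nanotube combustion and may promote it, broadening the peak. The early loss in air could then include nanotube carbon and overstate the loading, even after subtracting a bare-tube blank. Measure loading from CHN nitrogen on the well-washed product, starting tubes and neat dendrimer. TGA under nitrogen is a possible cross-check, using neat dendrimer to correct for char.
3. Sonication added defects, although a D/G change from 1.1 to 1.2 is small and may be within the scatter between spots.

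The 1650 band fits an amide, but adsorbed water absorbs there too, and a PAMAM dendrimer brings its own amides. Dry the sample thoroughly and look for amide II near 1550.

The most useful next experiment is to run two controls through the same sonication and washes, one without dendrimer and one without coupling agent. If the first also burns near 470 °C, the processing explains the shift. If your product retains clearly more nitrogen than the second after acid and salt washes, that supports grafting.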